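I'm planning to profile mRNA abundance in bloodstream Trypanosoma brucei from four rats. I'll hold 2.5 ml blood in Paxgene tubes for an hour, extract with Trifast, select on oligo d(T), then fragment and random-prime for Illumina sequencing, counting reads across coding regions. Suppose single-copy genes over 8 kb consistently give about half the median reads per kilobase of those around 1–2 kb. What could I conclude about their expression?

At face value, the long genes have half as much mRNA per gene copy. Since trypanosomes transcribe genes in polycistronic units, it would be tempting to infer that long messages are processed less efficiently or decay faster.

But I have to think about what oligo d(T) recovers. It captures only the piece still attached to the poly(A) tail, so any break during the hold, extraction or selection discards everything upstream. Long transcripts offer more places to break, and you are counting across their whole coding regions. Fragmenting and random priming afterwards cannot restore the missing sequence.

Would that be enough for a twofold difference? As a rough calculation ignoring untranslated regions, one random break per 4 kb leaves about 83% of the coverage of a 1.5 kb message, but only 43% for an 8 kb one. That is your entire effect, from fairly modest damage. Paxgene limits degradation without guaranteeing intact long RNA, and agreement among four rats does not help because every sample undergoes the same selection.

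I would look for coverage falling towards the 5′ ends, recount using equal windows near the 3′ ends, and compare with rRNA-depleted libraries from the same RNA. A deficit that persists without poly(A) selection would support a biological difference.

As it stands, you cannot conclude that the long genes are expressed less, because the preparation alone could produce that result.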